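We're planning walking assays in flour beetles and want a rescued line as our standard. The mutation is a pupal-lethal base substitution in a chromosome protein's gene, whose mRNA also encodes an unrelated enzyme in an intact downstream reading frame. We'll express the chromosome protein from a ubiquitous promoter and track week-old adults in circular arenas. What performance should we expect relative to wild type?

Your proteins work separately but are made from the same template. Dependence of that kind lets one change impair two functions, with the whole outcome attributed to the better-known loss. Cell biologists meet this with ATG2A, where mutants described as unable to move lipids may also be poor at holding membranes together.

For you, the unexamined function is the enzyme's, since an intact frame doesn't guarantee normal output. Your beetles might survive yet walk below par, making impaired animals look normal beside them.

In Drosophila, the point mutation moi^1 lowers dTgs1, made from the same message, by about half, perhaps through altered translation or RNA stability. Replacing moi alone gives viable but impaired animals. That is one allele in another insect, so I can't predict whether yours will fall short, or by how much.

Unless you can show that the enzyme is spared, build the standard with both coding sequences intact and naturally arranged. Run replicated enzyme blots on control, mutant and rescued larvae. If the allele affects both proteins, the deficit should remain with one gene and vanish with two. Count malformed adults before excluding any, and test walking against background-matched wild type.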